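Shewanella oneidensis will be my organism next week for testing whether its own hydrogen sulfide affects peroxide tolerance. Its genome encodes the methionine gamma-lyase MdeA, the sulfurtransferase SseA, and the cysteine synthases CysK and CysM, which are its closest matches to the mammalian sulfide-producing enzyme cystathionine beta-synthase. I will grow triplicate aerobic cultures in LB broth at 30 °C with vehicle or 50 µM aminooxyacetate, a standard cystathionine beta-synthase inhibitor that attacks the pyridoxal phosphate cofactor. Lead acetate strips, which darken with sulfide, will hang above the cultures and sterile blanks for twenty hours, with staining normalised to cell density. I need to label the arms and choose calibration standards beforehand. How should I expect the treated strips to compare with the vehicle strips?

Aminooxyacetate lowers sulfide in mammalian cells because the enzymes it blocks there produce sulfide. The resemblance of CysK and CysM to cystathionine beta-synthase does not mean that they run in the same direction. Their normal job is to combine sulfide with O-acetylserine to make cysteine. Inhibiting them removes a sink, leaving more sulfide free to escape and darken the strip.

The drug is not selective, though, so I have to consider the sources too. MdeA releases sulfide from cysteine and also uses pyridoxal phosphate, so blocking it would lighten the strips. SseA does not use that cofactor, although the transaminase supplying its substrate does. Shewanella can also generate sulfide by reducing sulfite or thiosulfate, without pyridoxal phosphate, if dense cultures run short of oxygen. Some production should therefore survive, particularly at a modest 50 µM dose that keto acids can partly consume, while the main route for recapturing sulfide is vulnerable. That tilts me towards accumulation. My main doubt is that LB supplies organic sulfur, which could make cysteine synthesis a small sink and let MdeA inhibition dominate.

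Slower growth could mimic reduced production, but normalising to density should largely handle that, and sterile blanks cover sulfide from the broth. Strip saturation matters more. Lead sulfide accumulates over all twenty hours, so standards that stop at the vehicle level could hide an increase. Labelling the treated arm as sulfide-depleted would then risk reversing the interpretation of the peroxide results.

My forecast is that the treated strips will be darker than the vehicle strips per unit of cell density, although I hold that with only modest confidence because the drug can affect both production and consumption. Label the arms simply as vehicle and aminooxyacetate, and choose sulfide standards running from zero to several times the expected vehicle signal.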